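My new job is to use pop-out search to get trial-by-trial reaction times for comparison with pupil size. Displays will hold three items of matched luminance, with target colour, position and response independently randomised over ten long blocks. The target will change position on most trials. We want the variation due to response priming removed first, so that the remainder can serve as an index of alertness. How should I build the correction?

Anyone recording pupils worries about brightness, but our matched items keep that constant. The harder matter is that a correction has to assume where a lingering influence applies. If I settle that from its most recent instance, and older instances behave differently, their contribution stays in the remainder under another name.

I can see how I'd get there. I'd inspect consecutive trials, find priming only at repeated positions, and leave all the moved targets uncorrected. Some responses speeded by history would then count as moments of high alertness.

Response priming can in fact look completely tied to position at lag one while showing up elsewhere from lag two back. I couldn't have deduced that, since its mechanism is unsettled, and it isn't well enough established to assume.

So I'll code eight lags on the intact sequence, before dropping blinks and errors, and estimate same-position and different-position benefits at each, allowing for colour and position history. For the correction, I'll try H = Σ R_k × λ^(k−1) × g(d_k). Here R_k is +0.5 for a response match k trials back and −0.5 otherwise, λ is retention, and d_k is the distance between targets. For each participant, I'll compare AIC with g constant, g confined to zero distance, and g = exp(−d/σ), fitting the spread σ. Before using the winner, I'll check on held-out blocks that it leaves no response benefit at either recent or older lags.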